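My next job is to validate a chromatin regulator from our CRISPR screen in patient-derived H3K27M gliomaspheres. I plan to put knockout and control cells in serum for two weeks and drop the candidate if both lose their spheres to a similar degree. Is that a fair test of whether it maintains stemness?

That rule could discard a real hit. In some H3K27M lines, controls flatten just as knockouts do, endure two to three weeks of increased death, and then regrow spheres, while cells lacking a required gene such as ASCL1 produce few or none.

Follow a few flasks first. Keep them in serum, retain floating cells, look weekly and count at weeks four to five. Equal regrowth in confirmed knockouts would turn me against your candidate, and controls still without spheres around week ten would turn me against the assay. Keep the candidate until you have the late counts.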